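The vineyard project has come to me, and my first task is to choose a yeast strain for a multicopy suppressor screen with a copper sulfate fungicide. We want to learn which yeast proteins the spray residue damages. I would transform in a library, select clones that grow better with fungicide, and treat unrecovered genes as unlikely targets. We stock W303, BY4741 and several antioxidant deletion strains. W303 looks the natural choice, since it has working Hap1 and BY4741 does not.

If I screen only W303, I should expect to miss at least one real copper target. Extra mitochondrial ferredoxin, Yah1, gives no detectable protection there. It does protect BY4741, and putting functional HAP1 back suppresses the rescue. The defect I was going to avoid is what lets this target show.

The deletion strains will not improve matters. BY4741 lacking methionine sulfoxide reductases loses the rescue, and in cells lacking SOD2, extra Yah1 worsens copper sensitivity. Those stocks can stay frozen.

First, I will set up YAH1 and empty-vector controls in BY4741 using high-copy pCM190. The medium will be yeast nitrogen base with 2% glucose and the necessary supplements, with no doxycycline. About 0.6–1.1 mM copper nitrate should give the moderate slowing I need to check the assay.

Second, I will titrate the fungicide itself in both backgrounds to similar moderate inhibition, since the formulation may deliver copper differently.

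Third, I will screen both strains. I cannot assume that every target shows best where Yah1 does. Recovered plasmids will go into fresh cells of each host for comparison with empty vector, with and without fungicide.

Fourth, I will keep plausible genes that never turn up and test them individually in both hosts. I will also make partial loss-of-function alleles in W303 and look for sensitization where the parent is barely inhibited, around 0.7–1 mM copper. Weakened ferredoxin makes W303 sensitive, so this route can find what overexpression misses there.

Fifth, I will measure damage to each hit's protein after exposure before calling it a target, because other members of its pathway can rescue growth too. I will report the hits for copper specifically, as extra Yah1 actually increases sensitivity to paraquat.

I am choosing BY4741 as the main screening strain, with W303 for the parallel screen and the weakened alleles.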